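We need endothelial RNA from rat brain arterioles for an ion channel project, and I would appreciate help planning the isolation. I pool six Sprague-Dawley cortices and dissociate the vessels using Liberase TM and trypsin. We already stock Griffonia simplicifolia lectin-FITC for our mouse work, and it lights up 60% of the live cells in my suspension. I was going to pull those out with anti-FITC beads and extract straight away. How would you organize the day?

Extracting straight away would probably give you smooth muscle ion channels under an endothelial label. In rat arteriole digests made with those enzymes, your lectin can bind the muscle cells while passing over CD31-positive endothelium, and 60% is close to the share expected for muscle. The cells you want would go out with the flow-through.

This has not been widely established, and other groups get mixed results, so build your day around an early co-stain.

1. Strip the meninges, remove myelin and filter gently digested cortex through a 10 µm mesh. Dissociate only what stays on top, because the filtrate carries capillary pericytes and parenchymal cells.
2. Before using any beads, stain a small portion with your lectin and anti-CD31-PE. This is the deciding step. Two separate single-positive clouds mean the lectin is missing your endothelium. A large double-positive cloud means it cannot define smooth muscle on its own.
3. Include anti-CD11b in another color to exclude microglia and perivascular macrophages. Sort CD31-positive, CD11b-negative cells for your endothelial RNA.
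4. Record endothelium from CD31. Record presumptive smooth muscle as 100 times the lectin-positive, CD31-negative, CD11b-negative count over all live singlets.
5. To recover the lectin population, take another portion and use PE antibodies for both CD31 and CD11b. Deplete with anti-PE beads, then capture with anti-FITC beads. Aim for upwards of nine in ten cells being FITC-positive. The PE fraction includes myeloid cells, so don't treat it as pure endothelium.
6. Run quantitative RT-PCR on the captured cells alongside whole cortex and the PE fraction. Drop the word "presumptive" only when Acta2 and Myh11 are enriched and endothelial, myeloid, glial and neuronal transcripts are depleted.

It is unclear whether species, digestion or reagent causes the difference from mouse work, so redo the co-stain if you switch lectin products, alter the enzymes or introduce a disease model.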